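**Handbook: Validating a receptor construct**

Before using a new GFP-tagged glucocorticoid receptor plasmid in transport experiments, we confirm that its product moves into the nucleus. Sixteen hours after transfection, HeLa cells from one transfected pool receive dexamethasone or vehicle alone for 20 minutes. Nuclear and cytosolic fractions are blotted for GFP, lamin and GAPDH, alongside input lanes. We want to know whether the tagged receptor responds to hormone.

1. **Review what the cells received, because this decides the controls.** Importazole can reduce the amount of a transiently expressed protein over a few hours, so experiments using it need a non-nuclear control with the same tag. That reduction appears only in some systems and should be checked in whole lysates. This protocol uses a brief hormone pulse and no import inhibitor, so the standard analysis applies without an extra construct.
2. **Inspect the markers and inputs as usual.** Lamin should be nuclear and GAPDH cytosolic, since cross-contamination blurs a shift. The inputs confirm that the dishes were comparable.
3. **Normalize each GFP band to its compartment's marker.** This corrects for uneven loading.
4. **Compare hormone with vehicle directly.** Over 20 minutes, the hormone mainly relocates existing receptor, so nuclear signal should rise as cytosolic signal falls.
5. **Accept the plasmid if the shift recurs in three independent transfections.** Repetition guards against a single poor fractionation. If the receptor is already nuclear with vehicle, try charcoal-stripped serum, because serum steroids can activate it.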